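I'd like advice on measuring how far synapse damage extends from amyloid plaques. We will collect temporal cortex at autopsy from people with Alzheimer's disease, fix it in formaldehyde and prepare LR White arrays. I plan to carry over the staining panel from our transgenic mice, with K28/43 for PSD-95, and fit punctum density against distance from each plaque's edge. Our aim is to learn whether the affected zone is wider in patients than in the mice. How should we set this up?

Settle the PSD-95 antibody before fitting any curves. K28/43 labels mouse arrays well but gives only sparse, nonspecific labeling in autopsy cortex processed identically. Nobody knows why. Your patients would seem stripped of synapses at every distance, and the fitted width would mean nothing.

1. Put serial 70 nm sections of patient cortex and of a dependable mouse block through one staining run. Use K28/43, an independent PSD-95 antibody and a synapsin antibody.
2. Look for puncta next to synapsin, usually persisting through at least two sections. Ignore lipofuscin and labeled nuclei.
3. If neither PSD-95 antibody works in the patients, investigate preservation and processing before blaming the disease.
4. If only K28/43 fails, as expected, try K28/37, K28/74 and K28/77 on those same blocks. These siblings label both autopsy and mouse cortex, with no established winner.

Whether they recover the densities seen in surgical human tissue is unsettled, so be careful with claims about absolute numbers. Pick one that passes, and build the distance curves for both species with it.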